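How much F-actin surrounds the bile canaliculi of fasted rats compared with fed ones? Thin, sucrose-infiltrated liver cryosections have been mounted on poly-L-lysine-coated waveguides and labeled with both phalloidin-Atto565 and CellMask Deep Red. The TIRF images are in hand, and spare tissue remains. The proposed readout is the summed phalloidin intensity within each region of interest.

Label at height z contributes in proportion to exp(−z/d), where d is the decay length. Excitation reaches only about 150 nm, so surface material counts most. Pairing phalloidin, whether Atto565 or Atto647N, with CellMask deposits spots exactly there. Thus, measured intensity = actin + deposits + background.

The deposit term has no established size to subtract, but vanishes without membrane dye. Therefore, measure phalloidin alone and put CellMask on an adjacent section on another chip, first bleaching its chip-bound dye through the waveguide. Evidence is sparse, so verify spot loss at equal settings.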